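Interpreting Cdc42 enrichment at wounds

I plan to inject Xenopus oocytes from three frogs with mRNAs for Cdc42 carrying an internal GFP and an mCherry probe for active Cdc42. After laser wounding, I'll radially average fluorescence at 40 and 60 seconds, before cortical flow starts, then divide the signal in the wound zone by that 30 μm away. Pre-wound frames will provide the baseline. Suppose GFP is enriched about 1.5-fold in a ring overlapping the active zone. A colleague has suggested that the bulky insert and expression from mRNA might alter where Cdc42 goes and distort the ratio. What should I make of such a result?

The signal begins as mRNA, whose product must fold, become prenylated at its C-terminus, and exchange between RhoGDI and membranes. An internal GFP leaves that C-terminus free and, in a suitable surface loop, spares the switch regions. Molecules whose GFP fails to mature are invisible. Fluorescent molecules that miss prenylation remain largely cytosolic, while any exceeding RhoGDI's capacity may settle on internal membranes. These pools add signal both at the wound and 30 μm away, pulling the ratio towards one. For example, if a third of the reference signal were inert background, a measured 1.5 would correspond to 1.75 in the responsive pool.

To create the result instead, the insert would have to confer a new attraction to a ring that appears within a minute of wounding and coincides with Cdc42 activity. That is much less plausible than ordinary Cdc42 targeting. The mCherry probe could also retain some active Cdc42 by binding it, but at modest expression this should mainly affect the amplitude of a zone that already exists.

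At imaging, pre-wound frames account for existing unevenness, and sampling before cortical flow excludes protein being swept inward with the cortex. Radial averaging can blur an irregular ring, which again tends to lower the peak.

The result should therefore be read as local accumulation of Cdc42 in its zone of activation, before flow begins. The colleague's concern could shift the magnitude but is unlikely to explain the ring. It is reasonable to report approximately 1.5-fold enrichment of tagged Cdc42 over cortex 30 μm away, without assuming that the endogenous protein has exactly the same ratio.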